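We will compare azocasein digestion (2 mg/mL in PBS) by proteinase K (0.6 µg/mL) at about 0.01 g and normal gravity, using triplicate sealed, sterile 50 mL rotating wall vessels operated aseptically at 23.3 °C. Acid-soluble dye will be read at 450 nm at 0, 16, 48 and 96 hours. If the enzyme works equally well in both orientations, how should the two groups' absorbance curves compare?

Your readout tracks the accumulation of acid-soluble dyed peptides, so the curves should separate only if something makes cleavage differ between the vessels.

Four days in a protein solution at room temperature could allow microbes to grow and add their own proteases. To matter, though, they would have to enter sealed, sterile vessels handled aseptically and reach a substantial density, preferentially in one group. That is unlikely with clean starting solutions, and a stray contamination would more probably appear as one cloudy vessel with a late rise. Acid precipitation and clearing also remove cells before reading, so turbidity should contribute very little.

Orientation could change mixing, but both enzyme and substrate are dissolved and do not settle appreciably at either gravity level. They meet by diffusion over microscopic distances, so gentle differences in bulk flow should have a negligible effect. Substrate depletion is more likely, and digestion may be well advanced by 16 hours. That would affect both groups alike, although it makes the late points less sensitive to any difference in rate.

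If the enzyme works equally well in both orientations, the two curves should overlap within replicate scatter. Both should start at the same low background, rise most steeply in the first interval and flatten towards the same level, with no consistent gap at 16, 48 or 96 hours.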